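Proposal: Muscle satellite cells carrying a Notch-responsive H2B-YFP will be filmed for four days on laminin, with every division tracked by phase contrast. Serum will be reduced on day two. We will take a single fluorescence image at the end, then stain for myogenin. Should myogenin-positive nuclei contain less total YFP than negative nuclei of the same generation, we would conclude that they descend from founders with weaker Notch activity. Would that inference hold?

Review: Photobleaching is the standard complaint about long movies, but it hardly applies to one final exposure. My concern is that the record is stored in a structure that the cells reorganize as they commit. Where storage conditions differ between groups, the amount remaining need not rank the amounts originally deposited. Committing myoblasts remodel their chromatin, and if they lose tagged histone in doing so, well-signaled founders would be classed as weak. You could then present a consequence of differentiation as its cause.

Whether muscle behaves this way is unknown to me, but there is correlative evidence from one mouse reporter line in B cells. There, H2B-Venus is not a dilution-only account of Notch history: division-matched cells are more often dim the further they have progressed toward plasma cells. The mechanism has not been identified. Starting brightness also misleads, since about half of marginal zone B cells are dim despite high Hes1, and these seem more prepared to differentiate.

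Please add a fluorescence image at plating, so that each lineage has a measured starting value, F0. Assay Hes1 in bright and dim founders sorted from the same preparation, bearing in mind that it has inputs besides Notch. After n divisions, compare each nucleus's background-subtracted signal with F0/2^n, excluding generations predicted to be undetectable. Higher values would suggest new synthesis, while lower values confined to myogenin-positive nuclei would suggest loss linked to commitment.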